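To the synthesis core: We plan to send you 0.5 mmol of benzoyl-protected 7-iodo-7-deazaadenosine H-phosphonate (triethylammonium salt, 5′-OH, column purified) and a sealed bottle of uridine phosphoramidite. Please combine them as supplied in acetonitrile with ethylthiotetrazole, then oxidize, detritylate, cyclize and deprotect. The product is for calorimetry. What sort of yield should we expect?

Thanks for the details. Your material would enter our sequence partway through. An intermediate purified and bottled can behave differently from the same intermediate made in the flask, because the earlier chemistry also determines its ionic form and what accompanies it. Those can decide whether it dissolves.

Our H-phosphonates normally reach coupling as crude residues from acid and pyridine. Yours would arrive as the triethylammonium salt, which hardly dissolves in acetonitrile. We would expect poor coupling and wasted nucleoside, though the evidence is too thin to put a number on the loss. Ethylthiotetrazole doesn't overcome this, and nor does extra pyridinium trifluoroacetate.

We propose running the acid and pyridine treatment despite the absence of a trityl group, because this compound then dissolves better and needs no added activator. Conversion to the acid form is the probable explanation. Your sample would get 6 mL of dichloromethane, 90 µL of water and 6 mL of 6% dichloroacetic acid in dichloromethane for 10 minutes, followed by 0.73 mL of pyridine. After evaporation and three co-evaporations with dry acetonitrile, we would check that the unwashed residue dissolves, then couple at 0.1 M with 1.3 equivalents of amidite. Even with this change, plan on a modest overall yield after deprotection; we would need a small trial with your uridine amidite to give a figure.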